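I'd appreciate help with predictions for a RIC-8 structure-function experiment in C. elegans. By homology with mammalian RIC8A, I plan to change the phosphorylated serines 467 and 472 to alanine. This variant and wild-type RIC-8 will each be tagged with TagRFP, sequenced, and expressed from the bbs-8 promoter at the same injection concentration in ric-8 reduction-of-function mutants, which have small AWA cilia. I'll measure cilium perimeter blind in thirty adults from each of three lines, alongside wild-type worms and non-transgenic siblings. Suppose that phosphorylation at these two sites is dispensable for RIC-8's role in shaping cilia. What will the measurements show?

The path from injected DNA to cilium perimeter begins with an extrachromosomal array. Equal injection concentrations do not guarantee equal copy numbers, and arrays can be lost from individual cells. Some transgenic adults may therefore have an unrescued AWA neuron. This should add scatter and a tail of small cilia for both constructs, but three independent lines make a consistent bias against one construct unlikely. The bbs-8 promoter is active in ciliated neurons, so the protein should be made in the right cells.

Once translated, the variant could misfold, be degraded, remain outside the cilium or disturb it through overexpression. Any of these could mimic a requirement for phosphorylation. However, two serine-to-alanine changes are small, and if the phosphates are dispensable, failure would require a separate, substantial role for the serine side chains themselves. That is possible but unlikely. The wild-type fusion controls for the tag and general overexpression, while TagRFP reveals gross differences in abundance or location.

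Finally, the protein acts through its Gα clients to shape the cilium. Excess protein could compensate for a partly weakened variant, particularly alongside residual endogenous RIC-8. This limits how firmly rescue could prove dispensability at native expression levels, but it does not alter the prediction when dispensability is assumed.

The measurements should therefore show that S467A/S472A RIC-8 rescues about as well as wild-type RIC-8. Both sets of transgenic lines should have clearly larger AWA cilium perimeters than their non-transgenic siblings, at or approaching the values in wild-type worms, while the siblings retain small cilia. Rescue may be incomplete and vary among lines, but there should be no consistent deficit in the alanine variant relative to the wild-type transgene.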